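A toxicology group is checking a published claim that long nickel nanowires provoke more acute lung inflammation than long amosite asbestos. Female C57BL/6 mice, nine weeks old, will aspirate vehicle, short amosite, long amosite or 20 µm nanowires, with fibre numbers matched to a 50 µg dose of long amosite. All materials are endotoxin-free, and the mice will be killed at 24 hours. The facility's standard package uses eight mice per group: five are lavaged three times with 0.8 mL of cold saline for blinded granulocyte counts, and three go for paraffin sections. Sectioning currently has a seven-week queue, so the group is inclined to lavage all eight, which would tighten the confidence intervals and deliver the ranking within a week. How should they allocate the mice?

The gain from lavaging all eight is real. With equal variances, moving from five to eight mice narrows the confidence interval on a difference between groups by about a quarter. That helps only if lavage ranks these materials faithfully, so I need to consider what else could separate them.

Endotoxin is excluded, counting is blinded, and 24 hours is a sensible time for acute neutrophil influx. Matching fibre numbers leaves the masses unequal, but that defines the comparison, and no allocation of mice would change it. Vehicle and short amosite provide a baseline and a test of the length effect.

What I cannot dismiss is that lavage counts only the cells that wash out. Long fibres can lodge at small airway branches, where inflammatory cells may collect in adherent aggregates, enter the surrounding tissue or obstruct the route the saline takes. Amosite and nickel wires differ in density, length distribution and tendency to clump, so they need not settle in the same places or release the same fraction of their granulocytes. A strong but poorly recoverable response could therefore look like the weaker one. I do not know that this will happen, but it bears directly on the claim, and neither control tests it. More lavages would only estimate a biased difference more precisely, and could reproduce the published ranking for the wrong reason.

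Could they lavage all eight and section the lungs afterwards? That would preserve some tissue evidence, but three washes can displace the luminal aggregates and exudate whose location matters. Three undisturbed lungs per group cannot establish a subtle difference, but they can reveal a gross mismatch between tissue inflammation and lavage counts. The queue does not delay those counts either.

I am fairly confident they should keep five mice for lavage and three for unlavaged sections in each group, treating the first week's ranking as provisional until the sections have been read blind.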